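How much can a stripped-down experiment tell you about what an organism will endure? Cultured lining from the small intestine, with little oxygen at its upper surface, can die in a normal fasting concentration of bile. Restore some gut bacteria and it tolerates the same dose, for reasons still unknown.

Bacteria offer their own example. Targocil stops Staphylococcus aureus growing in broth by blocking export of a cell wall polymer. In human serum, even a far larger dose can fail to stop that polymer building up. This too is unexplained. The cases need not share a mechanism, but in each the simpler setting exaggerates sensitivity.

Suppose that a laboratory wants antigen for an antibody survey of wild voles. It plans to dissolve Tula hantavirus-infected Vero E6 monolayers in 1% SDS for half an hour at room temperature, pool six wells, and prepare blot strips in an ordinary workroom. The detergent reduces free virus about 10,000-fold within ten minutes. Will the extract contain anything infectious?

Once again, the reassuring number was obtained with part of the system missing. Cells are to this virus what bacteria are to the lining, or serum to the staphylococci. Leaving them out invites an overestimate of killing, and staff could handle live virus believing it dead.

The extract should indeed be expected to remain infectious. Viscous lysate may shelter particles, or there may be too little detergent per cell, though neither idea has been tested. Neither a detergent's ferocity nor its effect on free virus predicts the outcome, for gentle 0.5% NP-40 leaves no detectable virus in the same half hour. That evidence is limited, so the laboratory should validate NP-40 on its own infected cells, remove the detergent, and culture for at least 7–9 days alongside positive controls. Any treated replicate yielding immunostained plaques rules out release.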